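One measurement cannot tell apart two things that happen to give the same value. Consider the hunt for self-cleaving DNA, in which cut strands are recognised by running faster through a gel. Leave salt in the sample, and some intact strands curl up and keep pace with them. You then record cutting that never occurred.

Folding can also fool you at the slow end. Guanine-rich DNA forms structures from one strand or several, and certain single-strand folds lag among the multistranded ones. Call everything there a multimer, and you overcount strands. Either way, one gel position shelters different molecules.

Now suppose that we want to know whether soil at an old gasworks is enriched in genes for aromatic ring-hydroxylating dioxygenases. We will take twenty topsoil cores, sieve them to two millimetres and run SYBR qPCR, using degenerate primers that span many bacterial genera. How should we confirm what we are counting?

You may want to run a gel, but that again asks position to identify the members of a mixture, and fellow travellers will be counted together. Ours would be unrelated soil genes yielding products near the target length, making the soil seem better equipped for cleanup than it is. Their resemblance owes nothing to folding, so desalting or heating won't help.

In groundwater, broad assays for other degradation genes can give the right band and Sanger read although most distinct sequences cannot be identified as target. We should therefore suspect overcounting here until we have checked. Take matching cores from uncontaminated ground on site. Deep-sequence products from those and from high and low samples, and sort the reads into target, off-target and unresolved. Then ask whether the gasworks soil still exceeds background when only the target's share of each count is retained.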